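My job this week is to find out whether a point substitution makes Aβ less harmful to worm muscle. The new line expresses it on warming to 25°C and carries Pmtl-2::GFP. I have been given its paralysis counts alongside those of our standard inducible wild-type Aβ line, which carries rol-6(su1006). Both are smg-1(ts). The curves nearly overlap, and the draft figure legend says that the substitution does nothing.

I cannot accept that legend yet. I might have guessed that rolling hastens paralysis, but Rollers actually succumb later than GFP-marked worms with the same construct. My GFP line is keeping pace with a slow control, which could be hiding real protection. I need a wild-type Aβ reference with Pmtl-2::GFP and the same smg-1 background. I will shift it together with the new line, find when half of each population is paralyzed, and subtract the reference time from the variant time. Only a comparison within one marker answers the question.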